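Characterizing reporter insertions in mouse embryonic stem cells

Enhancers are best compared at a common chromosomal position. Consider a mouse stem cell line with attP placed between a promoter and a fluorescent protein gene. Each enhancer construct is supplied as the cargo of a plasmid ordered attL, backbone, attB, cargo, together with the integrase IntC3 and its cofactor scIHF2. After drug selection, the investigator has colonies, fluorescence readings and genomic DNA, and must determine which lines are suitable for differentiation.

Each targeted colony descends from a cell in which the pad exchanged arms with one donor site, and a junction band appears only if that exchange brought two primers close together. Phage biology predicts that attB will be used, perhaps after the donor has shed its backbone. IntC3, however, favors attL on the intact plasmid. A screen founded on the phage reaction can therefore reject the very lines that were targeted.

The analysis begins with a drawing. Cut the donor circle at the attL crossover and copy all of it into the pad. Between the chromosomal flanks, the order becomes promoter, attP, backbone, unreacted attB, cargo, attL, fluorescent gene. There is no attR, because attP and attL merely trade equivalent P′ arms.

Selection is examined next. A marker placed after attB without a promoter is now a backbone's length from the pad promoter, which argues for a self-contained resistance cassette. Drug resistance and altered fluorescence do not reveal the route, and it is prudent to pick at least three times as many colonies as are needed.

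The rival structures are then drawn and tested together with the default.

| Route | Promoter primer pairs with | Fluorescent gene primer pairs with |
|---|---|---|
| Whole donor through attL | Backbone | Cargo end |
| Whole donor through attB | Cargo start | Backbone |
| Backbone-free circle | Cargo start | Cargo end |

Positive colonies are subcloned and sequenced across both boundaries. Internal PCR establishes the order of parts, and a Southern fragment that includes flanking mouse DNA tests copy number.

Bacterial DNA can influence nearby expression, so enhancer work may warrant a separately verified Flp or Cre deletion. Where attB entry is essential, the donor should be built without attL.

The preference is known only from narrow evidence in human cells. In mouse cells it is a starting hypothesis, to be checked by tallying routes among independent clones.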